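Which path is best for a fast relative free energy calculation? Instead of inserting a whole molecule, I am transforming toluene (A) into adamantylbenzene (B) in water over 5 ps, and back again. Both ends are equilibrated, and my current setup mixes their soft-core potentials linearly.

Growing that group also requires a cavity, which linear mixing opens late. Combine your soft cores with enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

From the end-state means μ and standard deviations σ of U_B−U_A, build E = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Negative s steers lagging configurations toward the moving target, evicting water sooner. Count E's change as work, and add μ_B to Bennett's estimate. Molecular support comes from whole-solute hydration, so compare dissipation against a linear pilot.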